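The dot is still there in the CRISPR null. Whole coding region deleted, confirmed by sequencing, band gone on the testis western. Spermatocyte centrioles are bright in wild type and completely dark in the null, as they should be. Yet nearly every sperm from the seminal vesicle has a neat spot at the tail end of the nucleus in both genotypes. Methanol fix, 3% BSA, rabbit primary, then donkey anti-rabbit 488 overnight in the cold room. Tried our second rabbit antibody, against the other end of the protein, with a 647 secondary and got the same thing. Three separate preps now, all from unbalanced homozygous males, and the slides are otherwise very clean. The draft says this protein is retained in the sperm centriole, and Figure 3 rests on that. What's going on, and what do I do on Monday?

The sperm dot is almost certainly a staining artifact, and Figure 3 can't stand as written. Your sequencing, western and dark spermatocyte centrioles show that the null is good and the antibody is specific in spermatocytes, but that specificity doesn't carry over to sperm.

My first bet is the secondary. Most donkey and goat IgG secondaries bind at or beside the centriole of mature fly sperm with no primary present, across dyes and target species, while leaving spermatocyte centrioles dark. That would explain why changing the primary and the dye made no difference. Next is your rabbit IgG binding there too. Intrinsic fluorescence is a distant third, given that you see it at both 488 and 647.

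On Monday, stain wild-type and null sperm side by side with no antibodies, secondary alone, normal rabbit IgG at matched concentration plus secondary, and the full protocol. Image everything at identical settings. A dot without antibodies is intrinsic fluorescence, one that first appears with secondary alone implicates the secondary, and one that needs rabbit IgG means general IgG binding.

Also order the likely fix, an anti-rabbit alpaca VHH nanobody or chicken IgY secondary, as these are much less likely to bind there. Repeat the controls with it, since a sticky secondary would have hidden any rabbit IgG binding. Spin it and wash well in PBS with 0.1% Triton. Don't count on serum blocking, a shorter incubation or directly labeling your primary, which is still IgG. If rabbit IgG is responsible, or only the full stain gives a dot in the null, titrate the primary down and try washes with 300 to 500 mM salt. Keep some testis on every slide so that spermatocytes confirm you haven't lost real signal.

The claim survives only if wild-type sperm keep a signal that the null lacks. If both go dark, the protein is either gone or inaccessible, and the best independent test is native fluorescence from an endogenous tag, alongside untagged sperm. Meanwhile, tell your coauthors, and use your existing slides to find the last spermatid stage at which the genotypes differ. That is as far as you can currently claim retention, and it could become the new Figure 3.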